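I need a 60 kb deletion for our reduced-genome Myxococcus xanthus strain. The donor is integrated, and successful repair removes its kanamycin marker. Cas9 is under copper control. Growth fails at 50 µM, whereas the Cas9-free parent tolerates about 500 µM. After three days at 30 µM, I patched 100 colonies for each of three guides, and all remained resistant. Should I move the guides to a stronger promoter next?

First retest the existing strains with about 250 µM copper for just four hours. That is five times the arresting level for one generation, and below your parent's limit. Cells need only survive this exposure, because they can recover on the plates. Keeping them growing throughout induction probably restricts Cas9, a shortage that more guide RNA would not fix.

1. Grow the strains with selection and no inducer for about 48 hours at 30 °C.
2. Wash the cells and pulse them in fresh medium without kanamycin.
3. Plate in soft agar lacking both copper and kanamycin, and incubate for five to seven days.
4. Patch with and without kanamycin. Confirm sensitive colonies by PCR from outside the homology arms and by sequencing.

For a 95% chance of finding a deletion of frequency p, screen about 3/p colonies, or 300 at 1%. Your negatives only put each guide below about 3% under mild induction.

These settings rest on little evidence, and some guides may still fail. Include neighbouring doses and uninduced and mild controls, then choose the best confirmed frequency that leaves enough survivors.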